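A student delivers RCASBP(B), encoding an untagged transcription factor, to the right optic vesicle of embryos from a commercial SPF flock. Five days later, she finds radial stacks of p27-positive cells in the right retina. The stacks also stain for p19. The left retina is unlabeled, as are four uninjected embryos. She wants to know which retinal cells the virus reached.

**1. Do her controls establish that the stacks are infected?**

No. Embryos from SPF flocks often make Gag from their own proviruses, sometimes in stacks just like viral clones. One egg can be positive while its neighbors are negative. Were one embryo in three affected, her four controls would all be blank about 20% of the time, from (1−1/3)⁴. The left eye cannot exclude a local patch on the right, and p19 and p27 are made together whatever their source.

**2. What should she stain instead?**

She should detect subgroup B envelope, because the resident proviruses belong to subgroup E. She can incubate fixed cryosections with B-specific chicken antiserum overnight at 4°C and follow with fluorescent anti-chicken IgY, or use an in situ probe against B-specific regions of gp85. Only envelope-positive cells count as infected.

**3. How does she know the new stain works?**

She titrates it on known infected and uninjected retina, including a secondary-only control for the embryo's own IgY. Ideally, she also finds uninjected tissue that contains Gag and confirms that it gives no envelope signal.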